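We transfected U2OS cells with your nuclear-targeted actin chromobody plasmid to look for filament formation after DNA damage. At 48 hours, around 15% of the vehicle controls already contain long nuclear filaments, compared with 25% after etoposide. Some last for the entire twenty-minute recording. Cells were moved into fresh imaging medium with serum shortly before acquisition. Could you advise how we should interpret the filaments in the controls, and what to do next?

My best bet is that the fresh serum is inducing some filaments, while the chromobody stabilises the persistent ones. Serum responses usually fade within minutes, so twenty-minute filaments suggest excess probe. I wouldn't yet attribute the difference between 15% and 25% to DNA damage.

1. Check your existing movies first. Plot filament presence and lifetime against nuclear brightness and time since the medium change. Persistent filaments in bright nuclei implicate the probe, while an early excess implicates serum or handling.
2. Change into imaging medium at least two hours beforehand, maintaining 37°C and stable pH. Add etoposide or matched DMSO in a small volume of conditioned medium, and give one dish fresh serum for comparison.
3. Try a quarter to a tenth as much plasmid, topped up with empty vector, and image at 24 hours. Analyse the same low brightness range in every group.
4. Score transient and persistent filaments separately, blind, across three experiments, and confirm damage with gamma-H2AX. If control filaments accumulate during recording, reduce illumination.

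If the background persists, use a stable line sorted for low expression. Phalloidin staining of formaldehyde-fixed, untransfected cells provides an independent check, although cytoplasmic actin can obscure fine nuclear filaments.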